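Filtering Gene Ontology labels is meant to leave a vocabulary suitable for plants. Deleting every supposedly non-plant term with its descendants also deletes real root biology, because curators use some animal-centred branches for plant genes. A rule modelled on familiar members expels unfamiliar ones before anyone examines them.

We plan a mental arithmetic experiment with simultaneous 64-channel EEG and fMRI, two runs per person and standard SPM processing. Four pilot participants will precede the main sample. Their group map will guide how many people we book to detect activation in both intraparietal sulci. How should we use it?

The pilot also passes through an automatic membership test, which will lose genuine members that look atypical. SPM keeps voxels exceeding 80% of global mean intensity in every volume, and EEG equipment, probably the cables, can darken cortex below that. Like the root terms, those voxels vanish unexamined. An untested sulcus could be mistaken for a weak effect needing more volunteers, yet each extra volunteer can only preserve or shrink the shared mask.

Before booking:

1. Overlay all four masks and the group mask on the anatomy, and calculate each sulcus's coverage.
2. Compare holes with the mean functional images and cable route.
3. Where signal remains, multiply each person's smoothed, normalised volumes by G/M, with M their smoothed mean and G the group's. Guard against near-zero denominators, then refit.
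4. If holes persist, lower the intensity threshold, supply an explicit brain mask and refit.
5. Estimate sample size only once both sulci are covered.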